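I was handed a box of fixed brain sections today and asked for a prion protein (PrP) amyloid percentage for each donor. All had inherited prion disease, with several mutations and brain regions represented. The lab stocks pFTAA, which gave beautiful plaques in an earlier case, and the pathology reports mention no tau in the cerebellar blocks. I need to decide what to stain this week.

My first thought is that, without tau, anything bright must be PrP. That does not follow, and it also assumes that pFTAA binds every amyloid core. The dye labels A117V neocortical plaques, yet in F198S cerebellum it can skip thioflavin-positive cores and light their surroundings. That outer material is probably amyloid-β (Aβ), although the identification rests on matching staining patterns. My percentage could describe another protein entirely.

So I need a pilot for each mutation and region. I will put thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody on consecutive sections, keeping formic acid off the dye slides. The earlier case can show that the staining run worked.

I will find the cores without looking at pFTAA, then record whether it labels their centres, their edges or both. Wherever it misses the centres, I will measure with thioflavin S. Every donor needs the Aβ stain, since thioflavin can pick up rims too. After excluding those, I will report 100 × confirmed core area / sampled tissue area.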